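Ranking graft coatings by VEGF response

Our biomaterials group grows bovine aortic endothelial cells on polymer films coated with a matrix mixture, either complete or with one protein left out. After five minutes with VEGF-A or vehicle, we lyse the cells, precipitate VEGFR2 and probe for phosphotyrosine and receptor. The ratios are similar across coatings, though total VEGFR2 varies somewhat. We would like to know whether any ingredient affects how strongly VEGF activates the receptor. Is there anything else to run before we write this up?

Best answer: Yes, measure how much VEGFR2 is on the cell surface on each coating. A sizable share of this receptor is intracellular, and added VEGF initially meets only the exposed portion. A coating that shrinks that portion while increasing its activation could give the same ratio as one that does nothing.

1. Seed vehicle, VEGF and labeling films together for every coating. Leave the labeling films unstimulated. This matters because VEGF drives internalization, and you need the starting pool. Extra stimulated films can show movement during treatment.
2. From the first two films, calculate phosphotyrosine over precipitated VEGFR2. The VEGF value minus the vehicle value is R.
3. Chill the labeling films and treat the intact cells with membrane-impermeable biotin. Quench, lyse, save some input and capture the rest with streptavidin.
4. Blot the captured material. S is VEGFR2 divided by a surface control, such as transferrin receptor, which you must confirm is steady across coatings. A sample without biotin should be blank, and cytosolic proteins should be absent.
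5. Measure total VEGFR2 in the input, adjusted for loading, to get T.
6. Divide R, S and T by their values on the complete coating in the same experiment.
7. Calculate R × T/S for each experiment before averaging. You need T because your totals vary.
8. Publish R, S and the corrected value side by side.

Probe the captured material for neuropilin-1 as well, since a change in coreceptor availability could contribute. If an omission has an effect, add that protein back and see whether both surface abundance and activation recover.

The calculation assumes that phosphorylation scales with the initial surface pool, so treat it as an index. It has little validation beyond one other receptor in culture, and if your surface fractions prove equal, it will change nothing. Before choosing a coating, also measure an output such as migration, which may follow overall phosphorylation more closely.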